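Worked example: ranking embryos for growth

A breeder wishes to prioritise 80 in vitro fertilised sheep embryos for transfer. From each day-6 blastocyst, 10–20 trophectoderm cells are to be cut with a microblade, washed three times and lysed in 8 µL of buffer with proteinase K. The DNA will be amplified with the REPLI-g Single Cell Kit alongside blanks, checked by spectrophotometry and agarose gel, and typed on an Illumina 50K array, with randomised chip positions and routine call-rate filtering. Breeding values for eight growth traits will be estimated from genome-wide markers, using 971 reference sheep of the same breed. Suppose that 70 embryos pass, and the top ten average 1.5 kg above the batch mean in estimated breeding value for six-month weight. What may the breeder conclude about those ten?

Your biopsy starts with roughly 10–20 copies of each parental allele. Some cells may stay on the blade or be lost in washing, and some templates will amplify better than others, so a heterozygote could be read as a homozygote. That requires nearly all copies of one allele to be lost or underrepresented, which is common with one cell but much less so with this many. The gel and spectrophotometer cannot reveal that imbalance, but badly amplified samples generally have poor call rates and are filtered out. Remaining errors, roughly a percent or two at most in good samples, are spread across tens of thousands of small marker effects. They could swap close neighbours in the ranking, but would have to be far more frequent to erase the group's advantage.

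The inner cell mass is left behind, so you might also ask whether the biopsy represents the lamb. Both lineages inherit the same alleles, and mosaic chromosome errors bear more on an embryo's survival than on this ranking.

You can conclude that these ten are the best candidates among the 70 for genetic merit in six-month weight, and that genotyping them as lambs would give much the same estimates. If the predictions are well calibrated, their expected advantage is about 1.5 kg over the batch mean, with about half passed to their offspring. A reference of 971 sheep gives only moderate individual accuracy, so this is a group expectation. Prioritise them for transfer, checking the other seven traits against your breeding goal.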